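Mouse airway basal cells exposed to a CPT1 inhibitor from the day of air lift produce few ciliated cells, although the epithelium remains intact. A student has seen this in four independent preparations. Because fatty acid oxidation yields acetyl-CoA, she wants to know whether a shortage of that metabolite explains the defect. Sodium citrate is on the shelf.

First score differentiation with citrate alone, before measuring metabolites. Even pH-adjusted, 5 mM citrate or acetate can prevent differentiation, perhaps by restraining fatty acid oxidation. A rescue can therefore fail while acetyl-CoA rises. If citrate suppresses markers, lower the dose before attempting rescue.

Then ask whether restricting cytosolic acetyl-CoA reproduces the defect: leave oxidation intact and block SLC25A1 or ATP citrate lyase. Ciliation can fall. Accept unchanged ciliation only after verifying depletion through histone acetylation and trying knockdown or BMS-303141. Findings are sparse and vary between laboratories, so check both effects locally.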